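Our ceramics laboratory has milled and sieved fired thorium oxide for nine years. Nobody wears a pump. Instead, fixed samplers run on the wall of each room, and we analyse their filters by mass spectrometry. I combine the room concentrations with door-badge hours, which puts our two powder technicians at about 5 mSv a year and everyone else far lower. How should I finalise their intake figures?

Check both technicians by urine analysis, and lung counting if feasible, before signing anything. Wall samplers can miss the dust raised beside someone's face, so room averages may understate intake severalfold however accurate the filter analysis is.

First confirm that predicted signals exceed detection limits and the dietary background in unexposed colleagues. Collect several 24-hour urines for ICP-MS. Using current ICRP models, predict excretion and lung retention for 1 Bq/day over each technician's service, assuming Type S absorption, nose breathing and measured particle size. Divide each background-corrected measurement by its prediction to get Bq/day, and compare with air estimates covering the same years.

Try slower dissolution too, since fired oxide is very insoluble. This raises urine-based estimates while barely moving lung-based intake.

Meanwhile, sample each technician repeatedly with personal heads validated for your powder, and check whether their work warrants 1.7 m³/h instead of 1.2. Investigate persistent disagreement and reassess individually, without importing a ratio from another industry. For the lightly exposed staff, corrected air sampling remains preferable.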